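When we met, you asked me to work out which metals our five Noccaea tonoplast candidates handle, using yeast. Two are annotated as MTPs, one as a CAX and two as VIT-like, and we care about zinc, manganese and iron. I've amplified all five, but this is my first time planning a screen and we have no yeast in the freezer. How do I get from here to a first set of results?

I'd express all five in three metal-sensitive yeast mutants and look for restored growth on each metal. Allow about six weeks, and request strains today, since delivery may be the slowest step.

1. Ask a nearby yeast lab or EUROSCARF for BY4741 and matching mutants: zrc1 cot1 for zinc and pmr1 for manganese. The double mutant may need to come from a lab, though zrc1 alone is a workable substitute. For iron, ask a lab for ccc1 in DY150 (a W303 derivative) and its parent, because some VIT-like proteins rescue there but not in BY4741. Confirm the mutants by PCR and freeze all strains in 15% glycerol.

2. Meanwhile, clone the intron-free coding sequences, untagged, into pYES2 and sequence them. Its galactose-inducible promoter helps with toxic proteins. Good Arabidopsis positive controls are MTP1 for zinc, MTP11 for manganese and VIT1 for iron.

3. Transform the controls first using lithium acetate, including empty vector in each mutant and its own wild-type parent. Select on synthetic glucose medium without uracil.

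4. Find doses that inhibit each empty-vector mutant while its positive control grows. On selective 2% galactose plates, try 0.1 to 1 mM ZnSO4 (several millimolar for zrc1 alone), 0.5 to 4 mM MnCl2 and 2 to 7 mM FeSO4. Add metals after autoclaving, and always make the iron fresh.

5. Put all five candidates into every mutant, because annotation predicts specificity poorly. Grow three transformants each overnight in selective raffinose medium, adjust to an OD600 of 1, and spot 5 µl of tenfold dilutions onto two useful doses and a plate without added metal. Keep controls on every plate.

6. Incubate at 30°C, photograph on days two to five, and repeat any hits independently.

Rescue is good evidence that a protein handles that metal, and measuring cellular metal by ICP-MS would strengthen it. A negative is less informative, so check expression and localisation with a GFP fusion. If you had to use BY4741 for iron, first retest any negative VIT-like candidate in DY150 ccc1, even if VIT1 rescued. It's also worth cloning an N-terminally truncated CAX now, since many have an autoinhibitory region of roughly 30 to 40 residues that masks activity in yeast.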